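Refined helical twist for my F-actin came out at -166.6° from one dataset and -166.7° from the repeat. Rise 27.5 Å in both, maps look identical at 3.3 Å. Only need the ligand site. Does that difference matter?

No, that difference doesn't matter. Both values are normal for F-actin, and 0.1° is ordinary variation between datasets. It amounts to less than 0.1 Å per subunit at the filament's outer edge, which won't change your reading of a ligand site at 3.3 Å.

If the sample conditions and pixel sizes match, I'd merge the datasets as separate optics groups and let the twist refine from either value. Follow with CTF refinement and polishing, then build into the central subunits, where the map is usually best. If the ligand density is weak, try local refinement with a soft mask around the central three to five subunits.

Keep the two separate maps as well, since seeing the same ligand density in both is good evidence that it's real.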